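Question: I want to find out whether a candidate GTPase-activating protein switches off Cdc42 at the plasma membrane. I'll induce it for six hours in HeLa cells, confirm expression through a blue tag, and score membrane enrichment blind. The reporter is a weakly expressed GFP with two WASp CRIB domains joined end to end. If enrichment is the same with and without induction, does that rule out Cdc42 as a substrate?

Best answer: You are relying on a probe with duplicated binding sites to let go when its target disappears. Such probes can acquire a second way of staying put, because two weak contacts made together may last much longer than either alone. Removing the intended target then need not release them.

In your experiment, the intended target is active Cdc42, and the other foothold could be the phosphoinositides that WASp interacts with. That is plausible but hasn't been tested. If it's right, your candidate could switch Cdc42 off and leave the rim intact, giving you a false negative.

Unchanged enrichment therefore rules out nothing. Two WASp CRIBs joined directly go to the plasma membrane in unstimulated HeLa cells, even with a weak promoter. The evidence is qualitative and limited to one construct, but you shouldn't equate that rim with activity.

Rebuild with one CRIB on dimericTomato, or with GFP separating the two CRIBs. These partly avoid prelocalization and relocate further than a single domain. Image them at rest next to free fluorescent protein, and reject any with a strong rim. Then give your candidate a defined signal to oppose: recruit the ITSN1 catalytic region with rapamycin, and compare five-minute cytosolic depletion with and without induction. Uninduced cells carrying the dimer should give around 30%.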